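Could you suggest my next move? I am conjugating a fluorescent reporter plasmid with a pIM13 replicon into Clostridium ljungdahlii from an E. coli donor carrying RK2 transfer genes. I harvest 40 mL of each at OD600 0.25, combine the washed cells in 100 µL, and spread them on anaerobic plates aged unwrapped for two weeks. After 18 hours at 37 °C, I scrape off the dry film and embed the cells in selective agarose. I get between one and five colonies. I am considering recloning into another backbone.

A hasty diagnosis would blame wet mating plates and cost you another week without fixing anything. Moisture does suppress transfer when cells sit on fresh agar, arrive in a large volume, or stay damp inside a bag. You, however, spread 100 µL on aged agar and recover a dry film. Your 10 OD units of each partner are also ample. Go ahead with the backbone change.

1. Move the reporter into a vector with the pCB102 replicon, keeping the marker and transfer origin the same. In this species, replacing pIM13 can raise colony numbers by roughly two orders of magnitude, although your construct may behave differently.
2. Mate the old and new versions in triplicate, using one recipient culture and your present procedure. Include a mating with empty pCB102 vector to reveal any burden from the reporter.
3. Allow three to seven days for colonies, then compare transconjugants per recipient.
4. Recover the plasmid from several colonies into E. coli and digest it to confirm that it arrived intact.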